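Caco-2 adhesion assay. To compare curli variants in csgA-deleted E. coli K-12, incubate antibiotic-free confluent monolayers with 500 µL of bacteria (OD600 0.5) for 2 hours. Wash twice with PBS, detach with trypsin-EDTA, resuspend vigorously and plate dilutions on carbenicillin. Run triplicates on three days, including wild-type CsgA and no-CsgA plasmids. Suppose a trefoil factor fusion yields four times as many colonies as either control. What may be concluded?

I start with what makes a colony here: a viable, carbenicillin-resistant bacterium or clump that stayed in the well through two washes. That includes internalised bacteria, but K-12 is poorly invasive, so I expect most to be on the surface. If the fusion added no adhesion, I would expect counts near those of the controls, unless something else differed substantially.

Could it simply be more bacteria going in or surviving? Matching optical density doesn't guarantee equal viable counts, and plasmids can be lost without selection. But a fourfold gap needs about two extra doublings in two hours, or loss of resistance from three quarters of both control populations. That is unlikely in a shared host and vector, particularly as the fusion should be more burdensome than the no-CsgA plasmid. Plating the inocula would confirm it.

Clumping deserves more thought. Curli aggregates can settle, stick to exposed plastic and resist washing, while clumps that survive resuspension are undercounted. Undercounting might depress the wild-type result, but it cannot explain the equally large advantage over bacteria with no curli. General curli stickiness should also have raised the wild-type count, and confluent cells cover the well floor. Aggregation peculiar to the fusion could still contribute, so I would leave the mechanism open, but nothing here suggests that it dominates.

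I would conclude that displaying the trefoil factor fusion increases bacterial adhesion to Caco-2 monolayers, measured as about fourfold more recoverable bacteria than with wild-type CsgA or no CsgA under these conditions. I would not extend that to a particular receptor, gut colonisation or mucin binding, especially since Caco-2 cells make little mucus. If I later wanted to claim specific trefoil recognition, I would add a binding-defective fusion, cell-free wells and microscopy of the washed monolayer.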